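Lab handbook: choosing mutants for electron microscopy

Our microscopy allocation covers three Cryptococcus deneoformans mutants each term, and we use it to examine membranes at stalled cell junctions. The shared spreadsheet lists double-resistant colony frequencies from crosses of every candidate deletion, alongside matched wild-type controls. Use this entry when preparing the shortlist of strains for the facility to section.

1. Divide mutant colony frequency by wild-type frequency to obtain R. Avoid shortlisting on this alone, because it combines fusion with outgrowth. Although this species forms dikaryons, karyogamy often comes early, and even one kar5 parent reduces colonies three- to fourfold while fusing normally.
2. Label one parent and score fluorescence transfer in about 100 tube-linked pairs at 24 hours, because transfer needs no outgrowth. Divide the fused fraction by wild type's to obtain F.
3. Submit strains with low F. Those with only low R probably fail after their junctions open.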